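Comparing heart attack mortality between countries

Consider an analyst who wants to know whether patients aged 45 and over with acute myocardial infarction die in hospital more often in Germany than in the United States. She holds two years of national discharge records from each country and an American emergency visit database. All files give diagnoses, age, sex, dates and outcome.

Most people would select the same diagnosis codes in both inpatient files and divide deaths within 30 days, D, by cases, N. Yet billing determines who enters those files. A death soon after arrival normally becomes an inpatient stay in Germany but may remain an outpatient visit in America. Since every such patient died, the omission matters greatly. When mortality is around 5%, losing half a percent of cases this way hides about a tenth of deaths.

The analyst should count American emergency deaths without admission that have infarction as the first-listed diagnosis, E, and calculate (D + E)/(N + E). Patients transferred or released alive are not added.

Without emergency data, she would calculate (D − D0)/(N − N0) in both countries, where N0 counts all stays beginning and ending on one date and D0 counts their deaths. Having both sources, she can check that the corrections agree.

She should standardize by age and sex, hold transfer rules constant, and present conventional and aligned ratios together. Any remaining gap may still reflect severity, coding, length of stay or prehospital deaths.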